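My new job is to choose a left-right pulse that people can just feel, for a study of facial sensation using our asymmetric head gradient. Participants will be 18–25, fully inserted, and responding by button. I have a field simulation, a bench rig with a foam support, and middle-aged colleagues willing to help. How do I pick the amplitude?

“Just felt” would be defined in one group and posture, then delivered in another. A threshold only travels if the things that govern it stay put.

My colleagues are older, and on foam they would probably lie farther out. Both raise thresholds, so my faint tap could be an obvious jolt to the participants.

This facial axis can stimulate far earlier in the scanner than bench work and simulation predict, and checking the other axes wouldn't clear it. It is especially sensitive to age and depth, at around 20 mT/m per centimeter footward in one coil. I'll therefore calibrate in the scanner, with 20–30 people aged 18–25 in the study's RF coil. I'll confirm glabella offset on localizers, raise the amplitude to first sensation at our rise time, and refine in small steps. Since individuals vary more than twofold, each participant will get their own setting.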